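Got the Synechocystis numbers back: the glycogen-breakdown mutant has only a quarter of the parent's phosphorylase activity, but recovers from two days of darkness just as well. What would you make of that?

Most likely, the remaining quarter is enough. Glycogen is used slowly in darkness, so the parent probably has spare phosphorylase capacity, and two days is a fairly mild challenge. Synechocystis also has two phosphorylase genes, sll1356 and slr1367, so a single knockout should retain activity. The slr1367 product appears to matter more for glycogen mobilisation, so check which one you disrupted. The copy supplying most of the measured activity need not be the one that controls recovery. That split doesn't hold everywhere, so check by testing the other single mutant, even if its total activity looks normal.

I wouldn't yet conclude that breakdown is dispensable. Measure glycogen in both strains at 0, 6, 24 and 48 hours of darkness, using three independent cultures at matched density and no added glucose.

- If glycogen falls equally, the residual activity is sufficient and there is nothing to troubleshoot.
- If it falls more slowly in the mutant, you have a real metabolic defect that doesn't limit recovery under these conditions.
- If it barely falls in either, check for light leaks and low starting stores.

Confirm full segregation by PCR too, because Synechocystis carries multiple chromosome copies and leftover wild-type alleles could supply activity.

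To expose a subtler defect, try five to seven days of darkness, repeated 12-hour light and dark cycles, or recovery from nitrogen starvation, which relies heavily on glycogen. Use spot dilutions and early regrowth, since final density can hide a lag. If those also look normal in both single mutants, the double mutant is the direct test of whether phosphorylase is needed.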